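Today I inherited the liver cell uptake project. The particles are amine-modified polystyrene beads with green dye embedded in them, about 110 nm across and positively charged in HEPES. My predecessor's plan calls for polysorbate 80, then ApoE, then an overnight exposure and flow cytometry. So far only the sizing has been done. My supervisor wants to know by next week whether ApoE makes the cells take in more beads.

Small cationic particles and polysorbate make me pause, because siRNA polyplexes can look just like this in buffer and yet stop entering cells once precoated. If I had PEI and RNA held together by charge, I would skip the surfactant and add ApoE alone. These are solid polystyrene, though, and their charge comes from surface amines. There is no electrostatic assembly to disturb, so I'll follow the plan as written.

I'll precoat, wash out spare surfactant, incubate with ApoE and wash again. Another sizing run will reveal any clumping, and a gel with pure ApoE alongside will show whether protein stayed on.

The plate needs bare beads, beads with polysorbate only, beads with both layers, and unexposed cells for background. I'll match doses by fluorescence because washing loses material. Trypan blue may not reach dye buried in plastic, so I'll check internalization by confocal imaging. Comparing the two precoated groups will answer my supervisor's question, provided viability is similar.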